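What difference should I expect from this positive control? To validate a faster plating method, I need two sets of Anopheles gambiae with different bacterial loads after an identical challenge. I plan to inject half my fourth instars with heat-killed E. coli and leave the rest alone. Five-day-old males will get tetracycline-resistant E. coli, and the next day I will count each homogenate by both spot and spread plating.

Your contrast rests on one dose of destructible material, given well before the test and on the far side of pupation. Immune activity often winds down once its target is gone, so early treatment need not mean a later difference.

The dead cells probably disappear too soon to keep your males stimulated. Both sets would then give similar counts by either method, and you would have spent a cohort without learning whether spot plating resolves a real difference.

So expect little or none. Heat-killed E. coli in larvae barely protects adults, whereas live E. coli lowers male loads by around 80%. Beads that cannot be degraded give about 60%, which suggests, on limited evidence, that the stimulus has to stay in the body.

Build your control with a live, tetracycline-sensitive strain, injecting early fourth instars with 69 nL containing about 34,000 colony-forming units. Use tetracycline agar for both methods to exclude carryover. On the first run, include sterile LB, killed-cell and 1 µm bead groups. If neither live cells nor beads lower the spread-plate counts, check your injections.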